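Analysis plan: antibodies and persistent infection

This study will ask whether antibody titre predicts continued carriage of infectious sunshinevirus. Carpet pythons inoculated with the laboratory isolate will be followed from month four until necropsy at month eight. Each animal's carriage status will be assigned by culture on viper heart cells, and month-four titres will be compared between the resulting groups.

The comparison depends on which specimens define carriage. Brain will not be used, because over this period it fails in routine culture despite bearing the most consistent lesions. Using it would put carriers in the negative group and conceal any relationship with titre.

Status will be assigned as follows.

1. Every python will have a weekly oral-cloacal swab taken into 3 mL of sterile phosphate-buffered saline.
2. Swabs will be ranked by qPCR load within each animal, and an equal number of top-ranked swabs per animal will be cultured after 0.45 µm filtration. High-load swabs handled this way yield virus, though superiority to other swab protocols remains untested.
3. Liver and kidney, which are often productive, will be cultured separately at necropsy.
4. Any culture with syncytia and confirmatory qPCR will identify a carrier.

The remaining animals may still be infected, so higher titres among them will not be presented as proof that antibodies clear the virus. We will compare titres by a rank-sum test, naming the groups "virus recovered" and "virus not recovered".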